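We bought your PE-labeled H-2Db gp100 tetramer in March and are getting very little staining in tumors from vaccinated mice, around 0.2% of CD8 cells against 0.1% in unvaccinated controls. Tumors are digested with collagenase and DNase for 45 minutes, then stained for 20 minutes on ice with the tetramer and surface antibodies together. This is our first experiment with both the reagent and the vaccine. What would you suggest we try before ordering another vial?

We would first test your vial on known positive cells, because 0.2% against 0.1% could be background, and a new vial will not help if the vaccine induced few cells. Pmel-1 splenocytes are ideal, as most of their CD8 cells should stain brightly. Alongside these, take tumor and undigested spleen or blood about seven days after a boost. Split each between tetramer staining and a five-hour stimulation with 1 µg/mL gp100 peptide for intracellular IFN-γ, adding brefeldin A after the first hour. Include CD3-low and CD8-low cells in your gates, as responders downregulate both.

A weak vaccine response is our leading suspect, since gp100 is a self antigen. If pmel-1 cells stain but vaccinated mice are negative in both assays, work on the vaccine. The human gp100 25-33 peptide binds H-2Db better than the mouse version and primes much more effectively, particularly with a strong adjuvant such as poly(I:C) plus anti-CD40. Check which version your tetramer carries, and stimulate with both to confirm recognition of the mouse antigen.

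If you see IFN-γ but little tetramer binding, the staining is the likely limit, as these T cells often have low affinity. Pretreat with 50 nM dasatinib for 30 minutes at 37°C to limit TCR internalization, keeping it out of the stimulation wells. Stain with tetramer alone for 30 minutes at room temperature, titrating around the recommended amount, then add antibodies for 20 minutes on ice. Some CD8 clones interfere with binding, and KT15 is a good choice. Include Fc block, a viability dye, a myeloid and B cell dump channel, and an irrelevant H-2Db tetramer.

If spleen is positive and tumor negative, put half a positive spleen through your digestion. Loss of CD8 or tetramer signal means you should shorten it to 20 to 30 minutes or dissociate mechanically. If staining survives, poor infiltration or tetramer undercounting in the tumor is more likely. Soon after vaccination, tumor T cells may have too little surface TCR or affinity to hold tetramer, yet still respond to abundant peptide. This may not apply to your model, so check whether background-subtracted IFN-γ frequencies exceed tetramer frequencies only in tumor. If so, report both, and do not treat the tetramer count as the total.

Should pmel-1 cells fail to stain, or the vial have been frozen, send us the lot number, storage history and plots before reordering. Without pmel-1 cells, splenocytes from mice immunized with the human peptide and expanded with it for a week are a reasonable substitute.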